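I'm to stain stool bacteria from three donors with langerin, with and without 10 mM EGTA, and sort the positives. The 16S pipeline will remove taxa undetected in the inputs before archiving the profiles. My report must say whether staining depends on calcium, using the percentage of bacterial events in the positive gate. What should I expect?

There's an all-or-nothing entry rule here, and such rules erase real cases that lack the required property. Demanding enrichment in crude algal lipid droplets, for instance, can discard a true coat protein. Our filter could likewise erase specific binders seen only after sorting, including apparent skin contaminants. If I were hunting for binding species, I'd keep those unscored and test them in culture.

But to bias my answer, the filter must act before my number is produced. That number comes from the cytometer, which counts a bright cell whether or not its sequence is later deleted. Since langerin's sugar recognition needs calcium, I expect EGTA to lower the positive percentage. I'll compare the paired tubes for each donor and leave the pipeline alone.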